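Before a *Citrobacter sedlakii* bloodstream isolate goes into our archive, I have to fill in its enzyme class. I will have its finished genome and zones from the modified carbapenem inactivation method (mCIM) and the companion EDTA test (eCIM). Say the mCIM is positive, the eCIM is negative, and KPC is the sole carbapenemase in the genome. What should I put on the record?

The species makes me pause briefly. Meropenem-susceptible *C. sedlakii* with extra copies of the SED-1 gene can be positive in both tests and get mistaken for a metallo-β-lactamase producer. That concern applies when the eCIM is positive and there is no metallo-β-lactamase gene to account for it.

Here the eCIM would be negative, so nothing would be suggesting a metallo-enzyme in the first place. The positive mCIM would also have a straightforward explanation. KPC is a true serine carbapenemase, it destroys meropenem, and it does not depend on the zinc that EDTA removes. Both disk results would be just what the genome predicts.

I therefore see no reason to add another inhibitor or an inoculum series, or to leave the class open. I'll make sure the routine controls are in range and that the genome and plates share an accession number. Then I'll enter "serine carbapenemase producer, KPC," confirm that the standard infection control notification has gone out, and archive the isolate.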